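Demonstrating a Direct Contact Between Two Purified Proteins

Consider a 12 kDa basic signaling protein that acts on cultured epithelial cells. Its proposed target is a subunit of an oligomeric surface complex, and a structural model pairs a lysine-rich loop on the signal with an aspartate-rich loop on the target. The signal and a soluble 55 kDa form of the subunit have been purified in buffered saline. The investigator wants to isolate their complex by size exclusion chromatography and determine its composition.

The customary first move is to reduce NaCl to about 50 mM, leaving enough to discourage adsorption to the resin. This can be ten times too much. Salt screens the attraction, the column dilutes and separates the partners, and an isolated subunit has no avidity to compensate. A pair that functions in culture medium may persist at 5 mM NaCl yet largely dissociate at 10 mM. Begin nearly salt-free, even at the cost of losing unbound protein.

1. Dialyze both partners into 20 mM HEPES, 5 mM NaCl, pH 7.2, and use this buffer for incubation and chromatography. Exclude carryover, since a 3% contribution from a 150 mM stock almost doubles the NaCl.

2. Evaluate any substitute buffer with I = ½Σcz², where I is ionic strength, c is each ion's concentration and z is its charge. The HEPES supplies roughly 7 mM, whereas 20 mM phosphate supplies over 40 mM.

3. Add the smaller protein in twofold molar excess, leave it for five minutes on ice, and inspect for precipitation before injection.

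4. Examine fractions by SDS-PAGE for co-elution, alongside runs of each protein alone. A missing peak of free basic protein may simply reflect adsorption. Recover that protein with high salt, then re-equilibrate fully.

5. Repeat at 10, 20, 50 and 150 mM NaCl. The suggested thresholds have a narrow evidential basis, and each pair needs its own series.

6. Verify the complex without resin, because low salt favors nonspecific interactions. Start native mass spectrometry near 5 mM ammonium acetate, as 20 mM may leave little complex, and derive stoichiometry from the masses. Microscale thermophoresis in running buffer with 0.05% Tween 20 can show whether neutralizing the loop charges weakens binding.

Salt-tolerant or mainly hydrophobic complexes do not need this procedure, and proteins that aggregate without salt cannot undergo it. Success does not establish physiological relevance, and stabilization by avidity or other cellular partners must be tested separately.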